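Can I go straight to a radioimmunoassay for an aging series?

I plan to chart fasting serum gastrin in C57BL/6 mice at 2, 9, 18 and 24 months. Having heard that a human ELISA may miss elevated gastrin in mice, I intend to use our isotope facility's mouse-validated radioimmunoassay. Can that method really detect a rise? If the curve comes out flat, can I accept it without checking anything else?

Yes, it can detect a rise, and it is a sound choice. There is a mouse-validated radioimmunoassay that picks up the elevation in Kcnq1 knockouts, which one human ELISA reportedly misses. It also detects the near doubling in mice lacking carbonic anhydrase IX at around nine months. That stops short of showing that radioimmunoassay beats ELISA on identical sera.

A flat curve still needs positive controls, because the assay's validation says nothing about your collection. Bleed about four Kcnq1 knockouts and four controls of matching age just as you bleed the aging cohorts. An overnight fast, blood straight onto ice, a refrigerated spin and immediate freezing at −80 °C will serve. Save aliquots, and run these sera with your samples, adding serial twofold dilutions of one knockout serum down to normal levels.

Look for about the expected knockout elevation and distinct dilution steps. If either is missing, examine handling, fasting and the control mice before interpreting age effects. Book the radioimmunoassay with those eight extra sera, and accept a flat curve if they pass.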